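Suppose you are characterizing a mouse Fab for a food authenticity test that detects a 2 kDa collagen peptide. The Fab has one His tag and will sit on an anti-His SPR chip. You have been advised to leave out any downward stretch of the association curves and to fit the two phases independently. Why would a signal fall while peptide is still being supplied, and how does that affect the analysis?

**1. What behavior is the advice meant for?**

With singly His-tagged human Fabs on anti-His chips, some pairs show a falling association signal at high antigen concentrations, most strongly with small peptides. Allow for the same with a mouse Fab. A 1:1 association curve only rises or levels off, so a global fit cannot describe it.

**2. Why does it happen?**

The cause is unsettled. Antigen binding may release some Fab, and losing just 1% of a 50 kDa Fab would cancel a quarter of this peptide's maximum signal. Alternatively, peptide may slowly bind the reference surface, so that too much is subtracted. Both depend on antigen, which is why antigen-free blanks and double referencing leave the fall in place.

**3. How should you obtain the affinity?**

Examine the most concentrated injections, and end each association window before any decline. Fit y = Beq × (1 − exp(−kobs × t)), where Beq is the plateau, and take kon as the slope of kobs against concentration. Fit dissociation on its own for koff, freeing the offset if the artifact shifts the baseline, and report KD = koff/kon.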